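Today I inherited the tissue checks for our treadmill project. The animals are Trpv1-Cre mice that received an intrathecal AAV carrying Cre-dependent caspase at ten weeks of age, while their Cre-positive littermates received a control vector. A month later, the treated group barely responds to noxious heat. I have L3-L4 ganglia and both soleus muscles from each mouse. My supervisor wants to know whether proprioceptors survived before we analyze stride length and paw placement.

My first question is whether lumbar ganglia and a leg muscle can speak for the proprioceptors at risk. Sometimes they cannot. When Trpv1-Cre is bred to an inherited ablation allele, recombination happens in the embryo and includes some proprioceptors that supply back muscles. That design calls for thoracic ganglia, erector spinae and median motor column boutons as well.

Here, though, the caspase construct arrived at ten weeks. Any Cre made briefly before birth was long gone, and there had been no construct for it to act on at the time. Only cells making Cre in adulthood can activate this vector. The embryonic route to selective back proprioceptor loss is therefore absent, and the tissue I have suits the job. It also lies in the circuit that matters for stepping, where I would want to catch any incidental damage from the injection or vector.

I will do the ordinary check.

1. I will have the slides coded so that I count without knowing the treatment.
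2. I will stain some ganglion sections for TRPV1 to confirm that the intended neurons are depleted. Current expression is the relevant readout for this design.
3. I will count parvalbumin neurons per ganglion with the same sampling in both groups, including Runx3 to distinguish proprioceptors from cutaneous cells.
4. I will label soleus for VGLUT1 and neurofilament and record the number of innervated spindles in each muscle.
5. I will compare groups using one value per mouse for each measure and report the differences with confidence intervals.

If the neuron and spindle counts agree with controls, I will tell my supervisor that there is no sign of proprioceptor loss and that the stride analysis can proceed. I see no reason to request more animals for trunk dissections.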